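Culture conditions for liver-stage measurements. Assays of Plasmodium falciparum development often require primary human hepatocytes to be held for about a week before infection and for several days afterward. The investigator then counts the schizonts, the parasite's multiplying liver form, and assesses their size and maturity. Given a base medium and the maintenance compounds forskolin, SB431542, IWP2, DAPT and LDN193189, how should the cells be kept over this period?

Choose the medium for what it does to the parasite. Together, the five compounds support schizont number and size poorly in these cultures, despite their reputation for maintaining hepatocytes. Three of them are beneficial when added singly to serum-free Williams' E with B27.

IWP2 at 0.5 µM yields larger schizonts with more DNA and more of the maturation marker MSP1, but no clear rise in numbers. SB431542 at 10 µM principally raises numbers and MSP1. DAPT at 5 µM raises numbers and size. The IWP2 effect extends across several strains, while those of the cocktail and the other two compounds are known mainly for NF175 on day five.

Treatment starts the day after plating and is renewed daily. It is interrupted for a three-hour inoculation in medium containing 10% heat-inactivated human serum. B27 medium and the additive are then restored, since continued culture in conventional serum medium cancels the gain from IWP2.

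As standard practice, set the full cocktail aside and let the endpoint select one additive: IWP2 for size and maturation, or either SB431542 or DAPT for counts.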